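# Searching high-energy HCD phosphopeptide spectra in MSFragger

MSFragger can search phosphate as a variable modification (conventional), as a labile mass offset (fully labile), or as both (hybrid). Hybrid looks safest because it covers both retention and loss. Yet in human Orbitrap HCD data at a normalized collision energy (NCE) of 35–37, where much of the phosphate falls off, fully labile searching gives the most phosphopeptide spectrum matches. Expect about 15% more than hybrid in label-free data, a few percent more in TMT data, and about 30% more than conventional in either. Unique phosphopeptides can gain much less: with TMT, expect about 10% over conventional and very little over hybrid.

The benefit of labile searching grows with collision energy, but why hybrid falls behind is not established. Intact-phosphate candidates may raise the score needed to pass the false discovery rate (FDR) filter. Alternatively, ordinary water loss may be scored as phosphate loss, in which case the extra matches could localize poorly.

For the most matches at NCE 35–37, remove phosphate from the variable modifications and enable labile mode. Allow up to three phosphates with offsets of 0, 79.96633, 159.93266 and 239.89899 Da, restricted to S, T and Y.

A workable setup is to enable delta mass localization, set the fragment remainder to −18.01056 Da (phosphate added minus phosphoric acid lost), and leave diagnostic and peptide remainder ions empty. Keep neutral loss removal on, because water loss has the same mass as this remainder. Omit the remainder for phosphotyrosine enrichments, since phosphotyrosine does not normally lose phosphoric acid. Report mass shifts as variable modifications, validate with Percolator and filter to 1% FDR.

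Summed offsets can identify multiply phosphorylated peptides but cannot place their sites, so localize afterwards. PTMProphet in lability mode, without the phosphoric acid neutral loss, is one way. It is not established whether these peptides fare as well as in a hybrid search.

Hybrid remains sound for label-free samples at NCE 25, where it ties with fully labile searching and modestly beats conventional. Prefer hybrid or conventional for ADP-ribosylated peptides fragmented by activated-ion electron transfer dissociation, where fully labile searching finds fewer matches. The best choice is not established for intermediate or stepped energies, other instruments or phosphotyrosine enrichments.

Search a few runs with variable-to-offset phosphate splits of 3:0, 2:1, 1:2 and 0:3. Count matches, peptides and confidently localized sites, separating singly and multiply phosphorylated peptides. If 0:3 leads without losing sites, use it. Otherwise, use the best hybrid, or conventional if it leads.

Without this check, choose fully labile at NCE 35–37. At NCE 25 or in between, default to hybrid, which beats conventional at both ends.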